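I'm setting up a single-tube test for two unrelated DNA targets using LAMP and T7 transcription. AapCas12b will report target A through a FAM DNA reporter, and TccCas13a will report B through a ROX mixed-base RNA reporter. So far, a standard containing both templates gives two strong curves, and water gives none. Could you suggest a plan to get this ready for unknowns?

Your most important run is still missing: abundant A, without B, in the complete mixture. Activated AapCas12b can cut mixed-base RNA, making A look like A plus B. Water leaves the enzyme inactive, and your standard lights both channels anyway. Laboratories differ on whether this interference occurs, so let your own mixture decide.

1. Compare ROX in A-only and no-target reactions. If it stays at baseline, keep your design.
2. If it rises, omit Cas13a. A persisting signal that requires activated Cas12b means the reporter must change.
3. In that event, detect B with HheCas13a and poly(U), which AapCas12b spares. HheCas13a can fail in one pot, so screen primers and guides and confirm a usable signal before committing. Keep TccCas13a only for an internal control, and only if A itself proves a sample valid.
4. Start at 56 °C for one hour with 80 nM of each enzyme–guide complex, 4 µM poly(T) DNA reporter and 1 µM poly(U) reporter.
5. Run no target, A, B and both. Subtract background and divide by each channel's highest corrected signal. Proceed only if abundant A leaves B's channel at baseline.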